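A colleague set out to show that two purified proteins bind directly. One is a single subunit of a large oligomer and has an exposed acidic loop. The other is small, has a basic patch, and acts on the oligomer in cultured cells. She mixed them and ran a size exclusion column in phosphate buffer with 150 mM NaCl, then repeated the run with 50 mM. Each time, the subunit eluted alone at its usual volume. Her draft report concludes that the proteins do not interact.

The conclusion is premature, because both runs may have contained far too much salt. Dissolved ions weaken the attraction between a basic patch and an acidic loop, and the column pulls apart whatever dissociates. A pair that functions in culture can need about 5 mM NaCl to survive the run and be largely lost at 10 mM. I recommend repeating the work as follows.

1. Dialyze both proteins against 20 mM HEPES, 5 mM NaCl, pH 7.2, and use it for mixing and running. This change matters most. Add no undialyzed stock, since a 150 mM solution at 3% of the volume nearly doubles the NaCl.

2. Leave out the phosphate. Ionic strength is I = ½Σcz², with c the concentration and z the charge of each ion. At 20 mM, phosphate supplies over 40 mM, against roughly 7 mM for HEPES.

3. Combine about two moles of the small protein per mole of subunit, hold on ice for five minutes, and inspect for precipitate before loading. If either protein aggregates without salt, this route is unsuitable.

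4. Compare fractions on SDS-PAGE with those from each protein alone, and require co-elution. Unbound basic protein may stay on the resin. That is a price worth paying, but its missing peak cannot count as binding. Recover it with high salt and re-equilibrate fully.

5. Repeat at 10, 20, 50 and 150 mM NaCl. The suggested starting level derives from just one pair, and this series will reveal her own limit.

6. Check for artifacts away from the resin, as low salt promotes nonspecific association. Use native mass spectrometry near 5 mM ammonium acetate, taking stoichiometry from the masses. Microscale thermophoresis in running buffer plus 0.05% Tween 20 can show whether neutralizing the loop weakens binding.

Even a positive result would leave physiological relevance, and any stabilization by the oligomer, to be tested.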